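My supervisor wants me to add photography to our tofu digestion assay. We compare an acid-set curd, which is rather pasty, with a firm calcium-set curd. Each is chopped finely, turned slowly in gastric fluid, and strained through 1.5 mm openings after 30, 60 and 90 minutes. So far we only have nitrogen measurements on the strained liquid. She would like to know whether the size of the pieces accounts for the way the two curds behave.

The standard routine is to flood a spoonful with water and brush the pieces apart, but that erases any lumps the strainer would have caught. My pasty curd might stay lumped under such slow turning, even if chopped as finely as the firm one. I would report small particles and then wrongly blame retention on slow proteolysis.

I will reverse the order. At each time, a tube reserved for pictures goes carefully into a shallow dish, and I shoot it right then in the digestion fluid. Pieces that slide together when I tip the dish count as one, so watershed stays disabled. From d = 2√(area/π), I get the proportion of area in objects beyond 1.5 mm, to set beside the nitrogen result from a matching tube.

Water and brush come second. A clearly smaller area-weighted median after brushing would suggest lumping, provided a nonsticky curd shows little change. I know of no validation for this, so I will start small and check whether the strained-out solids separate into pieces that would have fitted through.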